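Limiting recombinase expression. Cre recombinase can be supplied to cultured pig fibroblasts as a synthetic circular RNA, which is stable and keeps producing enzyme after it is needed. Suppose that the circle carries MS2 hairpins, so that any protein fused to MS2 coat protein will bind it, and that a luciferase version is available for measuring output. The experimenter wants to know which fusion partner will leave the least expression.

Try CNOT7 and DCP1A first. Although they normally act at tails and caps, either can suppress a synthetic circle by over 90% when tethered. The circle-decay factor YTHDF2 offers roughly 40%, an estimate that applies to plasmid-derived circles. Catalytic function is a poor predictor, because inactive CNOT7 remains a repressor whereas the decapping enzyme DCP2 may do nothing. Rank candidates by dividing their reference-normalized luciferase signal by that of a neutral fusion, and look for 0.1 or below. The evidence is limited, so confirm the ranking in pig cells.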